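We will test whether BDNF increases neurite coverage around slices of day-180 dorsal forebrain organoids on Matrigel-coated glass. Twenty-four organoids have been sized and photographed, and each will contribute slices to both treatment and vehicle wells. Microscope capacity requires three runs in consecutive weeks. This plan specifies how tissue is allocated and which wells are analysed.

Freshly cut slices of old organoids can grip coated glass, whereas slices that have spent days in suspension may not. Cutting everything in week one could therefore empty the later runs.

Each run will instead have its own sectioning day, using eight organoids kept whole until that morning. Slices will recover for 1–3 hours at 37°C and then be plated and randomised to treatment. We accept additional core necrosis in later runs, since the dead middle is usually shed and the living band around it still attaches and grows. Hollow slices with healthy edges will be included.

Attachment will be scored when medium is replaced at 48 hours. Detached slices will be tallied by arm and run, separately from attached slices without growth. On day five, immunostaining will distinguish neurites from astrocytic processes. Neurite area will be divided by outer perimeter, so that holes do not distort normalisation, and compared within organoids.

The recovery window reflects observation without a measured cutoff. Any extension will first require a same-batch attachment check against slices plated on their cutting day.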